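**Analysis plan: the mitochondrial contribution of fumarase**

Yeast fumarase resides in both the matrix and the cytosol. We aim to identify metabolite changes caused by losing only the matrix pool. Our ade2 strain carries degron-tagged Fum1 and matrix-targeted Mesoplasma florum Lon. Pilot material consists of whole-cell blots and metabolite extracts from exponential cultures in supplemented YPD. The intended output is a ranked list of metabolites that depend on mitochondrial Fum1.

Collect new samples after a shift to low adenine before ranking any metabolites. In ade2 yeast, this protease causes detectable loss only once adenine is limiting and growth slows. The pilot cells probably retained matrix Fum1, which could make it appear dispensable.

Grow cultures to OD600 1.2–1.5 in synthetic complete medium containing 50 mg/L adenine, and reserve uninduced material. Wash, then resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Aim to harvest at 4 hours, but sample hourly first, because the supporting evidence comes mainly from reporters.

Accept a harvest only if a tagged GFP reporter fades and Fum1 falls in isolated mitochondria treated with proteinase K. Cytosolic Fum1 can conceal the loss on whole-cell blots.

Express the protease in place of the PIM1 coding sequence, accepting weaker depletion for fewer side effects. Shift protease-free and protease-only controls simultaneously, since adenine starvation itself changes metabolism. Rank metabolites by log2(depleted / protease-only), retaining those that also differ in the same direction from the tagged, protease-free strain.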